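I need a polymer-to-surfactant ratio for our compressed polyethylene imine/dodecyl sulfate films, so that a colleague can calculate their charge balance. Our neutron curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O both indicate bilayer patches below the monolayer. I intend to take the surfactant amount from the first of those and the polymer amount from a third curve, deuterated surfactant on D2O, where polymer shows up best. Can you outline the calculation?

That quick ratio could divide the polymer in a film without patches by the surfactant in a film with them, understating the polymer content. Even when two contrasts agree on roughly 40% coverage, deuterated surfactant on D2O may show none.

Begin by simulating each curve from zero to beyond the expected coverage. At zero, omit the bilayer and its attached polymer, but retain the monolayer's polymer.

Next, fit with one set of chain, headgroup and bound-polymer parameters, requiring equimolar chains and headgroups. Use common thicknesses for the deeper layers and separate volume fractions for each contrast, permitting zero. Compare this against tying everything.

For each component, calculate Γ = Σφd/(N_A V) over the layers, using volume fraction φ, thickness d, Avogadro's number N_A and molecular volume V (per repeat unit for polymer).

If the tied fit does about as well, use its ratio. Otherwise, give your colleague values labelled by isotopic composition, flagging poorly constrained amounts. Zero coverage means no patches were resolved, and an isotopic cause is unproven, so follow up with replicate films and ellipsometry for each composition.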